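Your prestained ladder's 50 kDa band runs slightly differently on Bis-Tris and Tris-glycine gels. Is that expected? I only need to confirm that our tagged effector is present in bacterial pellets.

Yes, that's expected. The dyes on prestained proteins affect their migration differently depending on gel pH and buffer, so the same band can shift by several kDa in apparent size. Even MES and MOPS give different patterns on Bis-Tris gels. Use the manufacturer's migration chart for your gel and buffer, and carry on with either system.

For a presence check, this is all you need:

- Resuspend the pellet from 1 mL of culture at an OD600 of 1 in 100 µL of sample buffer, heat at 95 °C for 5 minutes, and load 5 to 10 µL.

- Run the untagged parent or empty vector strain alongside, plus an uninduced sample if expression is inducible.

- Probe for the tag, and remember to include its mass in the predicted size.

A band near the expected position that is absent from the control is good confirmation. An unstained ladder is only worth the trouble if you need an accurate size.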